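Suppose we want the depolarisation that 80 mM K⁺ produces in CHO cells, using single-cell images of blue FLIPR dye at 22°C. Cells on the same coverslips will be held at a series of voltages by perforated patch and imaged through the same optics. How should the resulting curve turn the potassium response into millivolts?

A careless calibration would pass any error in its voltage span to every answer. To see this, write the background-subtracted fluorescence relative to baseline as

ln(F/F0) = |z|ΔV/(25.4 mV),

where |z| is the dye's apparent charge. Let the standards cover a true span S, to which we assign a span A. Their fluorescence is unaffected by our choice, so

fitted |z| = true |z| × S/A.

Inverting the first equation for an unknown response then gives

reported ΔV = true ΔV × A/S.

When the standards are K⁺ steps, A must be calculated. Goldman-Hodgkin-Katz with imported permeabilities makes A/S only about a half to two thirds in certain HEK cultures, where a Nernst fit above 10 mM does much better. Nernst, in turn, can overstate the span in CHO cells.

In this design the clamp sets the voltages, so A equals S without any assumption about permeability. We therefore regress ln(F/F0) on the imposed voltage change, divide the log response to 80 mM K⁺ by that slope, and report the result in millivolts.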